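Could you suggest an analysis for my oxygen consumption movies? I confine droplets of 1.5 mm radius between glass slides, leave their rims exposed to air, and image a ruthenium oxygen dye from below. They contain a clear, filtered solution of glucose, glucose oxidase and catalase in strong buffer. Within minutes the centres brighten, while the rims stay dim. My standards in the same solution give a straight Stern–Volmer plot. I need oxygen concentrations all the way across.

Intensity imaging reads any lost light as extra oxygen. That misleads in dense bacterial droplets, where anoxic cells stop swimming and settle into a scattering layer beneath the dye. Your oxygen consumer is a dissolved enzyme, so nothing settles and no mask is needed.

Subtract background and divide by the air-saturated signal to obtain F. With F₀ as the anoxic standard's ratio, apply c/c_sat = (F₀/F − 1)/(F₀ − 1) across the whole droplet, then average by radius. You can read the bright centres as real oxygen depletion.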